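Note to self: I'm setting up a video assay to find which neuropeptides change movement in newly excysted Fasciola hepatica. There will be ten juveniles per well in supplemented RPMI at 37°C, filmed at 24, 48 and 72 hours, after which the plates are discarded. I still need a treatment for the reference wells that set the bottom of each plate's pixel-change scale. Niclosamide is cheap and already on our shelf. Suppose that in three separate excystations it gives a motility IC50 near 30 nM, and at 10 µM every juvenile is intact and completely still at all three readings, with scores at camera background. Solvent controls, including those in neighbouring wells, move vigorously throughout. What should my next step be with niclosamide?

The reference wells have one job, which is to show what score ten motionless juveniles produce under the same conditions as the test wells. Niclosamide at 10 µM is more than three hundred times its motility IC50, and that potency held across three excystations, so modest batch differences should not lift the floor.

The software registers changes in pixel brightness, so anything that moves or flickers could count as motility. Drifting precipitate, fragments of disintegrating flukes, convection and condensation could all raise the score. But the juveniles remain intact and the wells sit at camera background at all three readings, so none of these is contributing appreciably.

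The opposite error would be movement that the camera cannot see. Niclosamide is yellowish and poorly soluble, and a dark or cloudy well could hide activity. Here the juveniles are visible and can be seen to be still, so the low score is not explained by lost contrast.

Stillness does not distinguish death from paralysis, but the scale does not need that distinction. Recovery after washout is also irrelevant, since the compound stays in the wells and the plates are discarded at 72 hours. Its action as a mitochondrial uncoupler need not resemble that of a neuropeptide, because it only defines zero movement. Binding to medium proteins or plastic could reduce exposure, but the effect already lasts the whole assay in this medium.

Spread to adjacent wells would matter with such a potent compound, since it could depress the controls or mimic an inhibitory peptide. The neighbouring solvent wells move vigorously throughout, which argues against both that and solvent toxicity.

I will adopt 10 µM niclosamide as the bottom reference and start the neuropeptide screen, scaling each plate at each reading between its niclosamide and matched solvent wells. I am confident that it needs no further characterization for this purpose. As routine quality control, I will just confirm that each plate's reference wells remain at background and well separated from its solvent controls.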